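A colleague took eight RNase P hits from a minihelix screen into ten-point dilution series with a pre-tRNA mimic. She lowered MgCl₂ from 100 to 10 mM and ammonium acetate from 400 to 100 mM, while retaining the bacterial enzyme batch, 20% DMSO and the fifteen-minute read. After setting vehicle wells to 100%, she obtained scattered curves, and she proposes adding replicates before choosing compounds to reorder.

An RNase P reaction's tolerance for DMSO changes with its substrate and buffer. About 30% can be harmless for minihelix cleavage at high ionic strength, whereas the limit for a pre-tRNA mimic with less magnesium and salt can be around 2%. Her vehicle wells may therefore have had very little activity to inhibit. Calling them 100% hid that possibility, and replication will not restore the signal.

She should set these curves aside and measure mimic cleavage in the follow-up buffer at 0, 0.5, 1, 2, 5, 10 and 20% DMSO. A level is usable if its initial rate roughly equals the rate without solvent. She can compare that limit with her requirement, which in percent is 100 × highest dose / stock concentration.

If stronger stocks cannot close the gap, I recommend fresh stocks in PEG 200, used at about 10% final after checking solubility and PEG tolerance. The repeat needs a solvent-free control, a read time within the new linear phase, and gel confirmation before she picks her compounds.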